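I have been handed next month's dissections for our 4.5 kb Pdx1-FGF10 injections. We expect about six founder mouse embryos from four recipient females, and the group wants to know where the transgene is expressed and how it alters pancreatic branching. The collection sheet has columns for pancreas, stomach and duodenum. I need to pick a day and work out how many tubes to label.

The sheet covers the published Pdx1 domain, but this construct works in lung too. I should expect oversized, malformed lungs in about half the founders, and deaths around birth, so I will book E18.5. With six founders, my chance of meeting at least one affected lung is 1 − (1 − 0.5)^6, or about 98%.

That assumes I look at the whole lung. Sometimes just one lobe is affected, so a single piece could mislead me. I will inspect all five lobes for enlargement and widely spaced terminal branches, then split each between RNA and fixative.

Antibody staining alone won't tell me where a secreted factor was made. I need transgene-specific RT-PCR and in situ hybridization, with sections at several depths to catch the isolated cells and little clusters that express most strongly.

Could a healthy-looking lobe be my negative? No, it might have seen FGF10 earlier, even if none is detectable now. Nontransgenic littermates get that job.

I will label eight pairs of tubes per embryo, littermates included: three for the digestive organs and five for lung.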